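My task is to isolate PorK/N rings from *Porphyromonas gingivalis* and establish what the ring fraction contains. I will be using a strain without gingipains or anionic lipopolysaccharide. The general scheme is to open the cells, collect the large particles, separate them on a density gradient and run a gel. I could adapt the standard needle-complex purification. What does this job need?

A gradient fraction contains everything that bands with the target, and for these rings that can be mostly OmpA-like protein. In one such strain at least, the needle-complex method, with lysozyme ahead of lysis, makes PorK and PorN minor components. A protocol that digests after lysis makes them the major ones.

So I will lyse on ice in 1% dodecyl maltoside, clarify, and spin at 142,000 × g for 40 min. The important work is done on that pellet. It goes into 50 mM Tris pH 7.5, 500 mM NaCl, 5 mM EDTA, 1% dodecyl maltoside and protease inhibitors, with 0.5 mg/mL lysozyme, for 15 min at 37 °C. A second identical spin comes before the CsCl gradient.

The chief contaminants have a domain that binds peptidoglycan, so leftover wall probably keeps them in large particles. Some also run close to PorK and PorN, which means a gel could fool me. I will schedule both high-speed spins and have the bands named by mass spectrometry.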